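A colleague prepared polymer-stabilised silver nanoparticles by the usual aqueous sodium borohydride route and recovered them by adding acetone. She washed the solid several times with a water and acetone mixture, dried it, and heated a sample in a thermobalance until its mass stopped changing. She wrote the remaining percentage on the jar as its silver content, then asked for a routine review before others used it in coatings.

The label should say "at most" until the silver has been assayed. Constant mass shows that nothing more is leaving, but it does not identify what remains. This route produces sodium borate, which withstands heating and dissolves poorly in acetone-rich liquid. Her washes may simply have carried it along each time. It could account for something like a fifth of the crystalline solid, though that estimate is weakly supported and must not serve as a correction factor.

She should digest a known mass in nitric acid, measure silver by atomic absorption, and relabel the jar with that fraction. Users can then divide the silver mass they need by it. If the assay falls short of the residue, she should test for boron and sodium. Weight loss below about 200 °C would hint at hydrate water, but its absence would not clear the powder.

If the salt is unwanted, she should dialyse against water and repeat the assay. Coatings made simply by evaporation would otherwise be expected to keep it.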